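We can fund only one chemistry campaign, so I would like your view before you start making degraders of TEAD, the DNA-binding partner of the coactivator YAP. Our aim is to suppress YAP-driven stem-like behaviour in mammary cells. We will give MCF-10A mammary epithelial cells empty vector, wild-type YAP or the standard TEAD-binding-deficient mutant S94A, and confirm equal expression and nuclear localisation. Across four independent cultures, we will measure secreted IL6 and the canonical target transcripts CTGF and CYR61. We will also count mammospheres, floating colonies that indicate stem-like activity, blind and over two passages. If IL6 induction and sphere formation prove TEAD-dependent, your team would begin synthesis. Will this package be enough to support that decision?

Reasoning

What would a failure of S94A actually tell me? Serine 94 makes hydrogen bonds at the main TEAD interface, so the mutant should lose CTGF and CYR61 induction. Could it also fail because less protein is made or less reaches the nucleus? Both will be checked, so I can set those explanations aside.

Could the spheres mislead? Floating cells can clump, and faster growth can resemble self-renewal. But one-off clumps should not keep propagating, and two passages, blind counts and four cultures should reveal a large, lasting difference. Might secreted IL6 simply track cell number? That could shift it somewhat, but routine normalisation handles it.

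What else might the mutant lose once it is inside the nucleus? YAP has no DNA-binding domain and relies on partners, which include SRF, AP-1 and others besides TEAD. A surface that binds one protein can also bind another, and calling a mutant TEAD-binding-deficient says nothing about which other contacts survive. Suppose another factor recruits YAP to IL6 through that same region. S94A would then lose IL6, spheres, CTGF and CYR61 together, with normal expression and localisation. That is exactly the pattern expected from true TEAD dependence. Do the canonical transcripts separate these cases? No, because they only confirm that TEAD signalling was among the things lost.

Does the distinction matter for our chemistry? A degrader removes TEAD and leaves YAP's binding surface intact, even freeing it for other partners. We could therefore make an excellent molecule that silences CTGF while stem-like behaviour continues. I cannot say this is the likelier outcome, but it is plausible enough to threaten your only campaign.

The package is not yet enough. I would add knockdown of TEAD1–4 in the wild-type YAP cells, using two independent reagent sets, and confirm that TEAD protein and the canonical transcripts fall. We should begin synthesis only if IL6 and sphere formation also fall in viable cells. If they persist despite thorough depletion, hold the money, whatever S94A shows.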